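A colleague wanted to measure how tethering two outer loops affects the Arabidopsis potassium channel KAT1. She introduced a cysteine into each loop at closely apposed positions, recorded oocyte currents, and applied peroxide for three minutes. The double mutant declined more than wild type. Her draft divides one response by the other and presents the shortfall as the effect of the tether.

The draft may overstate the effect. Either cysteine alone could make the channel vulnerable to peroxide, producing a loss that DTT cannot undo and wild type cannot expose. She should test both single mutants for this.

She should also treat fresh cells of all four constructs with 1 µM copper sulfate for about 40 seconds, which can form the link while sparing controls. Its change should withstand washing and reverse after a minute in 10 mM DTT. Support comes from just one ENaC pair, so she should adopt copper's estimate only if her controls tolerate it better than peroxide.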